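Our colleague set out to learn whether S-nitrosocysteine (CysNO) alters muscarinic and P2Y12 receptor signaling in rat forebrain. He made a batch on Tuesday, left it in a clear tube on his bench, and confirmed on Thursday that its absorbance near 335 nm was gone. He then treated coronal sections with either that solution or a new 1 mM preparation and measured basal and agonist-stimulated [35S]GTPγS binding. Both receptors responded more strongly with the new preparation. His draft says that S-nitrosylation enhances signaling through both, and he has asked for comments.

The weak point is Tuesday's solution. Its spectrum shows that CysNO has disappeared, but says nothing about the activity of what remains. CysNO aged this way can nearly abolish receptor-stimulated binding in brain sections. Against such a baseline, even a reduced response looks enhanced. Fresh donor normally raises muscarinic responses and lowers P2Y12 responses, so his comparison may have hidden the selectivity and reversed one effect. He should repeat the experiment as follows.

1. Make the donor just before use from 100 µL each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in darkness, neutralize with 150 µL of 100 mM NaOH and check the concentration near 335 nm.
2. Set up untreated, pH-matched vehicle, fresh-donor and aged-stock groups. Adding the first two is the most important change.
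3. Apply donor at 0.5–1 mM, or an equivalent dilution of aged stock, for an hour during GDP loading. Exclude light, and use buffer with 1 mM EDTA and no dithiothreitol.
4. Test both receptors plus adenosine A1, which fresh donor hardly changes. If aged stock suppresses all three, it is unfit as a negative control.
5. Measure basal binding in every group, since fresh donor can raise it. Report 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
6. Add 1 mM dithiothreitol or reduced glutathione during labeling of parallel sections. Fresh-donor effects should vanish.
7. Repeat with fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. A reversible effect confined to S-nitrosothiols supports S-nitrosylation without excluding S-thiolation.

Knowledge of the aged-stock effect is qualitative and covers one donor under one aging condition. Decomposition products are the likely cause, but their identity, the speed of onset and reversibility by thiols are unsettled. If his stock proves inactive in step 4, he may keep it as a control.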